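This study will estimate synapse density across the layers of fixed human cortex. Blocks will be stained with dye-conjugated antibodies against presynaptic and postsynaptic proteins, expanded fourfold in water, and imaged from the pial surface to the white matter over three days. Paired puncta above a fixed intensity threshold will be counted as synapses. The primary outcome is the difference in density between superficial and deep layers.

Because deep layers are acquired last, any fading could push their puncta below threshold and imitate a lower density. In expanded mouse spinal cord, 1% (w/w) EDTP (Quadrol) lessens GFP fading over several days. That benefit cannot be assumed for antibody dyes in human cortex, so a pilot will determine the medium.

Neighboring slices will be placed in fresh deionized water with or without 1% EDTP. Identical fields will be recorded at unchanged settings after one hour, and again after three days and the full planned illumination. For each channel, we will calculate:

Retention = final signal / one-hour signal.

This ratio keeps any initial brightening from being scored as protection. Densities will be corrected using the expansion factor measured in the chosen medium, where refractive index will also be confirmed.

If EDTP improves retention without harming either channel, it will go into both the expansion and imaging water, with exposure kept low. Otherwise, we will reduce illumination or acquisition time, retaining EDTP only if added brightness permits a lower exposure.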